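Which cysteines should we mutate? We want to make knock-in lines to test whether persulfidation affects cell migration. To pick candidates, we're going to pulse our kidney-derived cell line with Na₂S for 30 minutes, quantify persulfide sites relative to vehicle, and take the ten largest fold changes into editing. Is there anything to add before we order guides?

Establish that the pulse induces anything, or your top ten could be noise. In HEK293 cells, 200 μM sulfide salt for that long yields almost no measurable site increases, whereas polysulfide raises nearly the entire quantified set. Experience differs among labs for unknown reasons, and exposures of 1 to 24 hours raise total persulfidation in several other cell types. So pilot Na₂S against vehicle in your line and assay, with Na₂S₄ as the positive control. If Na₂S works, use it. If only polysulfide does, choose candidates from its map, treating them as susceptible sites that endogenous H₂S may not target.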